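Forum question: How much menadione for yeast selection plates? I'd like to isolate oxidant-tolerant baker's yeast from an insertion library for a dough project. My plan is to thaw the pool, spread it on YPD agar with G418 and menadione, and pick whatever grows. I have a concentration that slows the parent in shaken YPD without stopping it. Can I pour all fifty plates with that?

Best answer: Reusing the liquid dose is the usual shortcut, but a culture's recovery doesn't tell you whether scattered cells can form colonies. A heat-shocked *Bacillus subtilis* DB430 ΔlipA library on kanamycin agar gives none within 40 hours at a fifth of the diamide dose that only delays its unshocked parent in broth. The ratio for yeast and menadione is unknown, so run a pilot.

Pour fresh YPD-G418 plates with your liquid dose and with 1/2, 1/4, 1/8, 1/16 and 1/32 of it, plus a menadione-free control. Thaw and spread the real pool exactly as you will for the screen, at the same density. Read at 16, 24 and 40 hours, and keep reading if your yeast normally needs longer to make colonies.

If even the control is empty, fix viability. If only the control grows, go lower, and if everything overgrows, go higher. If the plates jump from lawn to nothing, try doses in between. Once a dose gives sparse, discrete colonies, pour your fifty plates with it and retest each pick against the parent.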